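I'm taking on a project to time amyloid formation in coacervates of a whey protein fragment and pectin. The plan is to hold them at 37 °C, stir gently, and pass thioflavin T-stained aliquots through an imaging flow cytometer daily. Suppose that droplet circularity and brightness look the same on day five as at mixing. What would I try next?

Before changing the recipe, I should ask whether particle portraits can reveal this reaction at all. Objects that carry signal from the beginning needn't advertise a structural change in the sample around or within them.

Condensates of one prion-like protein keep their round outline and apparent brightness while amyloid forms, and the reason isn't known. My coacervates might do likewise, in which case I'd be abandoning conditions that work.

I would repeat the same recipe and measure the whole suspension's fluorescence, sealed, with 10–20 µM dye, every 15 minutes from mixing. After subtracting a dye-and-pectin blank, I'd take the half-time of any sustained rise to a plateau. Electron microscopy of fresh and five-day samples would be the confirmation: a bulk rise together with new, unbranched fibrils means conversion, whatever the cytometer shows.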